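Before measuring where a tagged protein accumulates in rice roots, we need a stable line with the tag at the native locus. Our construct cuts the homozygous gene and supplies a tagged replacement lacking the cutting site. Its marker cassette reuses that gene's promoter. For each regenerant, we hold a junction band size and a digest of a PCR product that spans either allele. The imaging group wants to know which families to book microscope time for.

1. Raise families first from plants whose amplicon fully resists digestion and which show any junction. Loss of both sites probably reflects strong, early cutting, which favors heritable replacement. Cut signal divided by total signal should be near zero while the starting line cuts completely.
2. Include oversized junctions, since a targeted allele can gain DNA through end joining on one side.
3. Give half-cut plants only spare places. They resemble heterozygotes, but the reused promoter lets donor copies recombine into a correct junction and integrate anywhere. Leaf changes may also never reach the seed.
4. Self the candidates and genotype about twelve offspring each, because end joining alone can destroy both sites. Keep those with the junction, no original allele and only donor-derived spanning product. The ranking has little evidence behind it, so note which classes transmit.
5. Book imaging after checking both ends by blotting and long-range PCR. A misplaced or rearranged tag could give a misleading expression pattern.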